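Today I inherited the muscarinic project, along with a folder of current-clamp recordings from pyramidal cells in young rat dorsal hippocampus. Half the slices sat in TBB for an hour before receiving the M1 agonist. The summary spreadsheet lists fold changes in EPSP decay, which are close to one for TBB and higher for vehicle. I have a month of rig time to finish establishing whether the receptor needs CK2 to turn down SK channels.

My first thought is to add more cells, but what would a fold change of one mean? Either TBB interrupted the signal, or the EPSPs were already so slow that the agonist could add little. CK2 inhibitors can prolong decay unaided, even after SK is blocked, so the second explanation is plausible. More normalized recordings would never separate the two, and input resistance need not reveal anything either.

I need to see whether the agonist still reduces apamin-sensitive current. That gets most of my month.

I'll prepare four sets of slices, each incubated for an hour or longer: vehicle, 10 μM TBB, 10 μM TMCB as another way to inhibit CK2, and 200 nM Go6976 in case PKC is responsible. I'll voltage-clamp through perforated patches, with gramicidin at 80 μg/ml in potassium-based internal. The bath needs 1 μM TTX and 10 μM XE-991 to remove sodium and KCNQ currents.

From −50 mV, I'll depolarize to +10 mV for 100 ms and read the outward tail on returning. Each cell goes through baseline, agonist and then 100 nM apamin. The share of SK current left is F = (I_agonist − I_apamin)/(I_baseline − I_apamin). I'll estimate each group's difference from vehicle with a confidence interval. If CK2 is essential, both its inhibitors should lift F toward 1. If only Go6976 does, I'll favor PKC.

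Other groups' findings conflict, so I shouldn't assume our EPSPs are affected. I'll pull the raw baseline time constants from the folder, then watch 20–30 minutes of TBB wash-in on fresh cells, both without apamin and after it. If decay slows despite apamin, I'll label the inherited block inconclusive. I'll also check whether TMCB and TBB agree on EPSPs.

Even if F doesn't budge, my write-up must allow for a modest CK2 contribution, or one confined to spines that somatic recordings miss.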